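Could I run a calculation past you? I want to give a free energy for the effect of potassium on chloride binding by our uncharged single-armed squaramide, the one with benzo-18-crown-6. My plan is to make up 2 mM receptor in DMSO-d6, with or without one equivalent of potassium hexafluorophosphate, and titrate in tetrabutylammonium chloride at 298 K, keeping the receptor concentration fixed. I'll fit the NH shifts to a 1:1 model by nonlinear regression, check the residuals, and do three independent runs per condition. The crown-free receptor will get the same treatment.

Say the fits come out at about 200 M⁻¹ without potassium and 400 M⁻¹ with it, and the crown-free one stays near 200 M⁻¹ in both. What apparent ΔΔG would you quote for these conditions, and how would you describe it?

The squaramide NH groups bind chloride while the crown holds potassium nearby, where its charge can help attract the anion. With fast exchange, the NH shift follows the fraction of receptor carrying chloride, so each fit gives an effective association constant for that solution.

DMSO solvates potassium well, so one equivalent at 2 mM probably won't fill every crown. That matters for the intrinsic affinity of the fully loaded receptor, but you're asking for an apparent value at a stated composition. General salt effects or chloride pairing with free potassium should also affect the crown-free receptor, and it doesn't move.

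That leaves ΔΔG = −RT ln(400/200) = −2.48 × 0.693 kJ/mol. I'd quote about −1.7 kJ/mol (−0.41 kcal/mol), with uncertainty propagated from your independent runs. Describe it as modest, crown-dependent positive cooperativity: a twofold increase in apparent chloride affinity with one equivalent of KPF₆, at 2 mM receptor in DMSO-d6 and 298 K.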